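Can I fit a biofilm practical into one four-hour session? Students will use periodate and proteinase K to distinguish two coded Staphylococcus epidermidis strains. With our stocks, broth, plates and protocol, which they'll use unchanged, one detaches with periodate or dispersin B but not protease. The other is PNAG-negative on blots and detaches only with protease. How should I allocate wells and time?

The timetable depends on whether "nothing came off" can be believed without a follow-up, since a polymer can react and still hold fast. Periodate can miss dependence on the polysaccharide PNAG, probably by leaving its backbone intact, and so disguise a mixed matrix. This varies from lab to lab, and the check is to compare it with PNAG-cleaving dispersin B on your own strains.

You already have that comparison. The error needs a PNAG-dependent biofilm that resists periodate, and under these exact conditions neither strain is one.

One session is enough with pre-grown plates. Allow each group 24 wells plus blanks, covering both strains in triplicate with each reagent and its buffer. Run 10 mM periodate and 100 µg/ml proteinase K simultaneously for two hours at 37°C, then stain. For this pair, students can take periodate detachment as identifying the PNAG-dependent strain.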